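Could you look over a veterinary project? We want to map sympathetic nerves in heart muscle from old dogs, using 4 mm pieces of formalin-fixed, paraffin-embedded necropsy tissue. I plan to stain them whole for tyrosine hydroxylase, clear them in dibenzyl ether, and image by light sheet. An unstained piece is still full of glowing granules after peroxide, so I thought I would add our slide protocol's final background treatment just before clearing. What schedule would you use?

Quenching at that point could make a well-innervated heart look short of nerves. In cleared blocks, copper sulfate given after staining can dim the label along with the lipofuscin, and washing may not bring it back. Put it ahead of the antibodies, since pigment suppression lasts for weeks.

1. Deparaffinize and rehydrate. Dehydrate through tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate.
2. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness. Give two one-hour PBS washes.
3. Shake gently in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature in darkness.
4. Repeat both washes, then wash overnight.
5. Permeabilize, block, and stain at 37°C for up to four weeks, adding antibody gradually.
6. Wash, dehydrate in THF, delipidate in dichloromethane, and clear.

This order rests on qualitative evidence from human tissue, and other labs report mixed results. Pilot canine pieces with and without copper, including no-primary controls. At identical settings, measure background and background-subtracted nerve signal at both surface and center.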